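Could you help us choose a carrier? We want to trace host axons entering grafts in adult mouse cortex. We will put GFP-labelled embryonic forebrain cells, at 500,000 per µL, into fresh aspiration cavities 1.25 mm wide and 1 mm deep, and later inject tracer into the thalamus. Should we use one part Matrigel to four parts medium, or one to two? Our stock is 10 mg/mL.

Your options differ in how hard they drive a preparatory step, and you care about what works afterwards. Such steps often have an optimum, beyond which the harm outgrows the benefit. People who break bacteria with ultrasound to make protein-producing extracts meet this: doubling the best energy gives a less active extract, possibly because it releases interfering debris.

For you, the drive is Matrigel concentration, and the product is a graft that touches its host. The 1:2 mix meets the usual guideline for a firm gel, but can leave gaps along the border, perhaps because cells spread less easily through it. Axons would have fewer places to cross, and you could underestimate their ability to innervate the graft.

I would take 1:4. At about 2 mg/mL it sounds too thin, but it can set adequately with packed cells in a small cavity, so extra matrix is poor insurance. Once bleeding stops, deliver 1.23 µL, top up by about 0.5 µL as fluid is absorbed, and wait 10–30 minutes before sealing. Labs' experiences are mixed, so before tracing, compare 1:3, 1:4 and 1:5 at two weeks and keep whichever gives the most consistent fill and contact.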